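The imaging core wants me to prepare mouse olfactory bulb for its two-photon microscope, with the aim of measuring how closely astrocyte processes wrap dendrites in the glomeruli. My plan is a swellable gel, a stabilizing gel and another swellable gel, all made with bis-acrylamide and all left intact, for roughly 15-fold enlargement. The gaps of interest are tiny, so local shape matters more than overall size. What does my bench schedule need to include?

The natural first draft is to cast, rinse and cast again, then work on the optics. But no microscope will undo distortion built into the specimen, and rinsing does not make a gel inert. Half-reacted cross-linker leaves vinyl groups attached to the network, available to the next polymerization.

Mouse brain in stacked, uncleaved gels expands more faithfully when each gel is quenched before the next is cast. I am relying on hands-on experience in the field here, with no measured comparison behind it, but that is enough to make it my default. One possible reason is that it stops the networks from bonding together.

Once the denatured sample has swollen about fourfold, I will rock it in monomer-free ultrapure water with 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C. Two water washes follow, one for 30 minutes at 37 °C and one at room temperature. The washed stabilizing gel needs the same. I am booking 3.5 hours ahead of casting two and another 3.5 ahead of casting three.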